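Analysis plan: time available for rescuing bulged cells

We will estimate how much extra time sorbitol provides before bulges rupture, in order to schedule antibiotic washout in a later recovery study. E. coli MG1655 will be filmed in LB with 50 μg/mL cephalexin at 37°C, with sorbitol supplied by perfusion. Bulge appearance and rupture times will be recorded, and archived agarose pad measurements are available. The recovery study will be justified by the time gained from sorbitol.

Primary comparison. Every sorbitol run will be paired with a flow-only run using the same device, flow rate, cephalexin and medium switch. The gain will be the mean lifetime with sorbitol minus the mean in that control, both timed from bulge appearance to rupture.

Rationale. Under these conditions, the average bulge survives longer in a perfusion device than on a pad even without a protectant. Enough sorbitol typically delays rupture by tens of minutes, but subtracting the archived values would add the device's contribution and overstate what sorbitol provides.

Secondary outcome. The likely source of the device effect is detachment of bulges, which can then remain whole without growing. We will try scoring this as a distinct event, recording separation times and presenting the detached fraction with the lifetimes in each arm. This matters for washout, since an intact free bulge does not show that its parent cell survives. Such scoring is not established to restore pad lifetimes.

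Decision. The case for the recovery study will rest on the gain over the paired flow-only runs.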